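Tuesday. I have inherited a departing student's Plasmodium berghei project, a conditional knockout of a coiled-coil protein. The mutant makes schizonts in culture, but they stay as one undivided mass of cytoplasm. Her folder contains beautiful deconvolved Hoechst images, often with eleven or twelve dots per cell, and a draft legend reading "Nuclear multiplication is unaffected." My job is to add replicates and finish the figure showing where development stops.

That legend claims more than the images show. The final nuclear division happens as merozoites are carved out, which this mutant never does. Since chromosomes move apart inside a closed envelope, twelve dots could mean twelve nuclei or six with two sets apiece. Deconvolution cannot decide that, and more replicates would only repeat the ambiguity. The figure needs two panels, one for Giemsa nuclei and one labelled "Hoechst foci".

Here is what I'll do with each mutant and control culture.

First, I'll count nuclear bodies on Giemsa thin films, noting separately whether merozoites are present. Films taken at two-hour intervals, running beyond the point when controls mature, should expose a simple lag.

Second, alongside a late film, I'll give some cells ten minutes in Hoechst 33342 at 37°C and count foci.

Third, I'll run stained cells through the flow cytometer and compare the histograms and mean intensity of the schizont population, to see whether replication finished.

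I'll aim for three independent experiments, each with 100 schizonts per stain and line. Both panels will use 2–5, 6–10 and more than 10. This species usually makes 12–13 merozoites, so passing ten generally takes the last division. Before trusting myself, I'll check that my two counts roughly match in segmented controls.

What would let her sentence survive? DNA content, foci and Giemsa nuclei would all have to resemble their controls, suggesting that only segmentation fails. If instead the top bin is well filled by Hoechst and nearly empty by Giemsa, with normal DNA, that suggests segregation without the final division. I'd then expect at most about two foci per nucleus. Should both counts come out low, I'd suspect segregation with normal DNA, or replication with reduced DNA.

Giemsa isn't ground truth either, since touching nuclei can look like one, and this interpretation has had little testing. I'll keep the legend tentative and ask about an envelope marker to settle it.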